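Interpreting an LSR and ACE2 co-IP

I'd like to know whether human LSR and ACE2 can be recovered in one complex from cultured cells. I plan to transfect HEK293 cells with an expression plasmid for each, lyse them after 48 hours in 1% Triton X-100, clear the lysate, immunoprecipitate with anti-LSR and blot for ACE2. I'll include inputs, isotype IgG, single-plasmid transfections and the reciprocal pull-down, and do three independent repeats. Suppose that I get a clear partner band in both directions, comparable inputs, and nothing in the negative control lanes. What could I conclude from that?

Your controls address the main ways a partner band can appear without an association. Clean isotype IgG lanes argue against either protein sticking to the beads or to antibody in general. The single-plasmid lanes show that each antibody does not simply pull down the other protein, and that the band is not an antibody chain or a cross-reacting species. Comparable inputs mean that the blank lanes are not explained by too little protein. Recovery in both directions, in three independent repeats, makes a quirk of one antibody or one lysate unlikely.

It is natural to wonder about overexpression, since two abundant membrane proteins in HEK293 cells may associate more readily than they would at native levels in, say, intestinal epithelium. That would matter if you were claiming that the endogenous proteins form a complex in a particular tissue. Your question is whether the two human proteins can be recovered together from cultured cells, and transfected HEK293 cells test exactly that. An association favored by high expression is still a positive answer to that question, so the expression level does not change your conclusion.

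The lysis conditions suit the purpose as well. Triton X-100 at 1% dissolves most membranes while preserving many protein associations, and clearing removes large insoluble material. As with any co-IP, the result describes what is recovered together, so the proteins could be touching directly or be linked through other components.

You could conclude that human LSR and ACE2 specifically and reproducibly co-immunoprecipitate when co-expressed in HEK293 cells. So yes, they can be recovered in one complex from cultured cells.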